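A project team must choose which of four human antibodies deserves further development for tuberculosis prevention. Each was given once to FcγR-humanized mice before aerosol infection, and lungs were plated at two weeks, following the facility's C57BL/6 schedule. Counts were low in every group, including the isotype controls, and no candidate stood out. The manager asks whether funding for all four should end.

**Do these counts justify ending the program?**

No. Even untreated, this strain can lag behind wild-type lung burdens at two weeks before drawing level around four. Low controls may have concealed protection.

**What should the decision rest on?**

Repeat with doses on days −1 and 10, plating near day 21. That still precedes the anti-human IgG response expected at four to five weeks.

**What needs checking before any candidate is dropped?**

Verify that control counts leave room to measure a worthwhile reduction. Support for this timing is limited, so compare untreated mice of both strains locally if possible.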